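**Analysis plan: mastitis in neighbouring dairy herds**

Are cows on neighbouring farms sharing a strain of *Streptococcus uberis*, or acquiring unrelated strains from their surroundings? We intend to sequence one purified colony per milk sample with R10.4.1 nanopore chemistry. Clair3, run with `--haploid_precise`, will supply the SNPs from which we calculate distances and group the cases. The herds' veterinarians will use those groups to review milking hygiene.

A SNP can be well supported by reads and still be absent from a variant file. In *Klebsiella pneumoniae* ST323 sequenced with this chemistry, Clair3 assigns heterozygous genotypes to some true SNPs, which `--haploid_precise` then excludes unannounced. We will test whether *S. uberis* is also affected, since such omissions could merge separate strains.

Mapping at approximately 100× will be our starting method. Above all, no unreported position will count as reference until checked with PACU.

For several isolates, we will also run Clair3 without the option. Heterozygous sites that PACU passes will be reviewed for depth, mapping quality and support on each strand. Should losses emerge, our first attempt at recovery will be to recount every isolate at all sites proposed by either caller in any isolate. Restoration will require normal depth, unique mapping and dominance on both strands. Equivocal bases will become N.

Because the better approach varies by organism, we will benchmark mapping and assembly against Illumina on a subset, and report marginal herd links only after comparison with polished assemblies.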